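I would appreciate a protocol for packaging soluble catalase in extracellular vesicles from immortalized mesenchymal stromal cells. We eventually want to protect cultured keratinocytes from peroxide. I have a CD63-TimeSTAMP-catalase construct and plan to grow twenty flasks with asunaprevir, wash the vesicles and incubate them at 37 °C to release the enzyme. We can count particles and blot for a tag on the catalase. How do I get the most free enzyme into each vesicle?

Hold off on the twenty flasks until you have compared production with and without the drug. In Expi293F vesicles carrying CD63-TimeSTAMP-Cre, asunaprevir leaves the cargo almost entirely tethered, and neither washing nor days of warming releases it. Leaving the drug out gives free Cre. You have changed both producer and cargo, so let a small pilot choose your conditions.

1. Transfect two small cultures with your fusion. Give one 3 µM asunaprevir and the other vehicle alone, keeping the second free of drug through purification.
2. Transfect a third with tagged, unanchored catalase. This shows how much enzyme reaches the preparation without CD63.
3. Collect the medium at about 48 hours as a starting point. Purify all three in the same way and count the particles.
4. Split each preparation. Put half into sample buffer immediately, and hold the other half at 37 °C for 24 hours.
5. Blot equal particle numbers and rank the conditions by free catalase per particle. A strong total signal may be mostly fusion, and a high percentage cleaved may hide poor loading.
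6. Treat aliquots with proteinase K, with and without detergent, beside an undigested sample. Luminal catalase should survive the protease alone and be digested when detergent opens the membrane.
7. Test the best preparation on keratinocytes in a separate experiment, with unloaded vesicles as a control, because a free band shows loading and does not measure delivery.

If free enzyme is scarce in every condition, try recloning with the Synechocystis DnaB mini-intein carrying C1A and S155D, which outperforms TimeSTAMP for loading free Cre.

Otherwise, scale up from the blot. Use asunaprevir only if the treated batch has the most free luminal catalase per particle, and keep the incubation only if it strengthens the free band. If neither helps, grow the twenty flasks without drug and use the vesicles directly after purification.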